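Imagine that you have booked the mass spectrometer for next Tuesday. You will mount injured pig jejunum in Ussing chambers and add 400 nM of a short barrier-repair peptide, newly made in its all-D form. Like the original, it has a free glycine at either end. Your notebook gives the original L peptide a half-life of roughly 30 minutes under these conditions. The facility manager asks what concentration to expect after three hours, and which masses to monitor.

You might answer, "Nearly 400, and just the parent." But what is the mirror image of glycine? It is glycine. Those end residues have not changed, and brush-border enzymes can trim them even with D-residues next door.

So take the L half-life and provisionally double it, giving 60 minutes. The fraction left is 2^(−t/half-life). Three hours is three halvings, which leaves 50 nM. Now halve and double that half-life for a margin, and you get roughly 6 to 140 nM. Ask for standards from 4 nM to above 400, and check sensitivity after quench dilution.

As for masses, request the parent and the products shortened at either end and at both. The leading fragment can switch with D-substitution, so following only the familiar one could mislead you.

That doubling rests on thin evidence, and laboratories do not all agree. Test it by sampling several times in the first two hours. Plot the natural log of concentration against time and, if the line is straight, divide −0.693 by its slope to get your own half-life.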